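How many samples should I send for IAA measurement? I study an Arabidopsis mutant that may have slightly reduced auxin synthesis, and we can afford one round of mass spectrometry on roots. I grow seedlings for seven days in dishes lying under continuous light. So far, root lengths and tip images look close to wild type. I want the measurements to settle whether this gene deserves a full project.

The usual approach is to harvest from routine plates and add replicates, but that risks precisely measuring plants whose defect is barely expressed. Settle the growth conditions before the sample count.

The known biosynthesis mutant wei8 (taa1) has nearly normal root length under your conditions. Moving horizontal plates from darkness to light shortens its roots. Doing so with vertical plates strongly impairs gravitropism and causes meristem degeneration, which people usually expect of wei8 tar2. I would therefore run this inexpensive pilot.

1. Sow your mutant, wild type and wei8 in a row on each of several plates containing MS, 1% sucrose and about 1% agar.
2. Chill them at 4°C for three days, then trigger germination with two hours of light.
3. Stand them vertically at about 22°C for three days in darkness, followed by four in continuous light. Keep them upright throughout.
4. Photograph the roots before touching them. Measure length, then divide the vertical drop from base to tip by that length. Straight downward roots score one.
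5. Stain tips with propidium iodide, and record meristem size and the proportion degenerated by confocal microscopy.
6. Check that wild type grows downward with orderly tips while wei8 is plainly abnormal. If they look similar, vary orientation and lighting and choose whatever separates them best.

Then grow your IAA samples under exactly those conditions, including both controls. Treat independently grown pools of roots as replicates, and use the facility's tissue requirements and typical variability to choose their number. Report orientation and light history with the data.

Don't skip the pilot, because the vertical enhancement is documented mainly by one laboratory's images of wei8, and your mutant may differ. Nor does a dramatic phenotype guarantee a large fall in IAA. Transport and signaling mutants can look similar, so you still need the measurement or a rescue experiment.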